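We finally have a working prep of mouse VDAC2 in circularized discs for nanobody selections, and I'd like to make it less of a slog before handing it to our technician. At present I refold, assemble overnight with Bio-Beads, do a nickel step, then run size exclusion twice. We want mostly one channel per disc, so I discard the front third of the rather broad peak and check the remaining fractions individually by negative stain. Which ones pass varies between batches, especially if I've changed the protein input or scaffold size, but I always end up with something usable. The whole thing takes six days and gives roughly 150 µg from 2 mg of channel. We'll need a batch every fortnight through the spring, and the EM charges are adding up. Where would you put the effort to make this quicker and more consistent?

I'd put the effort into the assembly ratio, but first check the front third you discard, because it may hold your single channels. A second VDAC barrel displaces lipid within the fixed belt, which can make the disc more compact and later eluting. Count pores in class averages from front and back fractions once, by cryo-EM if stain is ambiguous.

A broad peak whose good fractions move with protein input suggests you are making a mixture and then paying to sort it. VDAC readily self-associates, so give it a large excess of discs and let the nickel step remove the empties. This requires a His tag on the channel only, so cleave any tag on the scaffold first.

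Fix on one scaffold, since pooling windows won't transfer between sizes. I'd use cNW11, as 9 nm discs can tighten around VDAC and dislodge its internal helix, changing your antigen. Split one refold into small assemblies at one channel per 2, 5 and 10 discs, counting two scaffolds per disc. Optimize the lipid ratio on empty discs first, since excess lipid also broadens the peak. Compare the nickel eluates by analytical size exclusion and take the lowest scaffold excess that gives a narrow, symmetrical peak with one channel per two scaffolds on a calibrated gel. It costs more scaffold, but should waste less channel.

If two-channel discs survive dilution, the channel is probably associating before assembly. Spin the refold hard, take the monomer peak from size exclusion in detergent, and assemble straight away. If empty discs stay broad too, check the scaffold on a gel for oligomers from circularization.

Validate the winning condition by negative stain on two or three batches, then drop the second sizing run and pool a fixed window. Your technician can release batches on peak position, width and the channel to scaffold ratio on a gel, against a reference sample. Mass photometry is a cheap extra check for aggregates if you have access, but may not distinguish one channel from two. That should bring you to about four days.

Finally, test whether an aliquot survives snap freezing in about 10% sucrose or glycerol. If its trace and binding are unchanged, one or two large batches could cover the spring and keep the antigen identical between rounds. Make matching empty discs at the same time for counterselection.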